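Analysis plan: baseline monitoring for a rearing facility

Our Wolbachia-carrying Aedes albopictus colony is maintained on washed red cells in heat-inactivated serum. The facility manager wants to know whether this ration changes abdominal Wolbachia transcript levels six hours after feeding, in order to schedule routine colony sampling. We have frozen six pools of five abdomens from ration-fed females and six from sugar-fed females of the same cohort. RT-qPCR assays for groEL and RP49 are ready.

The usual approach compares fed females with sugar controls, and its flaw appears when a heated meal is taken to represent blood in general. Heating disables blood components and can conceal a symbiont response, so that broader claim requires a matched unheated group. Here the manager is asking about the colony's own ration. The meal tested is exactly the meal of interest, and we will proceed with the two existing groups.

After checking that RP49 is stable across groups, we will average technical replicates and calculate each pool's ΔCt as groEL Ct minus RP49 Ct. Relative abundance will be 2^−ΔCt. Treating pools as the replicates, we will estimate the difference in mean ΔCt, ration minus sugar, with a 95% confidence interval. Raising two to the negative of that difference and of its limits gives the fold change and its interval.

The report will name the ration and the six-hour time point. If the interval excludes changes large enough to affect monitoring, staff may sample either group at that time.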